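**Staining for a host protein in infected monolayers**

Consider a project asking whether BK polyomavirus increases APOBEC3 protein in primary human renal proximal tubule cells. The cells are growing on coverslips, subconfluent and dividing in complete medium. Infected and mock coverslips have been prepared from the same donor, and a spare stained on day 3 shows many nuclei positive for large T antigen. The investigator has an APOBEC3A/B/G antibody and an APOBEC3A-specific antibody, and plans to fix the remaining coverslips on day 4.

Most people would fix within the first week, once viral protein is evident, and compare infected with mock cells. For these cultures, that is the right choice.

The same habit causes trouble in quiescent, differentiated urothelium, such as the lining of a cultured ureter. There, detectable APOBEC3 accompanies the late extrusion of damaged cells and lies mostly in their virus-negative neighbours. Such tissue is fixed near day 21, since it can be almost blank at day 14 despite abundant viral protein.

The present cells, however, are dividing kidney cells in a single layer. Infection advances over days, and there is no resting, stratified tissue whose response must be awaited. Keeping them for three weeks would risk lysis of the infected cultures and overgrowth of the mocks. Proceed in the ordinary way.

1. On day 4, confirm that the cells remain attached, then fix infected and mock coverslips together by the procedure validated for the antibodies.
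2. Permeabilise and block them. Label with each APOBEC3 antibody on separate coverslips, adding an antibody against large T antigen and a nuclear counterstain.
3. Process a known positive sample and a control without primary antibody in the same batch.
4. Image randomly chosen fields at identical settings.
5. Measure background-corrected APOBEC3 intensity in antigen-positive, antigen-negative and mock cells, keeping the groups separate.
6. Repeat with independent cultures, preferably from other donors, and treat each culture as a replicate.

An increase over mock supports induction. Signal with the broad antibody alone points towards APOBEC3B, although it does not establish which family member is responsible. If there is no increase and the controls have worked, report that none was detected in these cells on day 4. Neither outcome shows whether any DNA has been mutated.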